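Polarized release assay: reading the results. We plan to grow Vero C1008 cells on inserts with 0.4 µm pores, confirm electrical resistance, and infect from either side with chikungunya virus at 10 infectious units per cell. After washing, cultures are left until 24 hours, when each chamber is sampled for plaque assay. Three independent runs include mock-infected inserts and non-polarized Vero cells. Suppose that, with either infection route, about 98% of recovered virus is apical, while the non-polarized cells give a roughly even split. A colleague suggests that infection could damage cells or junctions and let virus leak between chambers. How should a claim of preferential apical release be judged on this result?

The claim should be accepted, because this result is good evidence that polarized Vero C1008 cells release chikungunya virus mainly from their apical surface.

Leakage is a natural thought with a virus that kills cells, but it pushes in the wrong direction. Gaps in the monolayer would let virus move from the richer chamber to the poorer one, making the two more alike. They would not build up a roughly 49-fold excess on one side. If some leakage occurred by 24 hours, part of the basolateral 2% could be apical virus that had crossed, and the true preference would be stronger than measured.

The controls support this reading. The even split with non-polarized cells shows that virus can pass through the insert and be recovered below, as expected for particles about 70 nm across and pores of 400 nm. Obtaining the same bias after infection from either side also rules out leftover inoculum as its source. Release can be reported as about 98% apical at 24 hours, regardless of entry route.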